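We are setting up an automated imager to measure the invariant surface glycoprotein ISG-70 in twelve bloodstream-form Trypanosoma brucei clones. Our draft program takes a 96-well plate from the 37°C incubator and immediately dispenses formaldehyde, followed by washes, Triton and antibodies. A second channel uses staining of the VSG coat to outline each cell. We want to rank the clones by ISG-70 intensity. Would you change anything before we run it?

Reprogram the run so that cells are chilled and washed first, then fixed at 0°C. In deep wells, add five volumes of ice-cold PBS (pH 7.5, 10 mM glucose, 40 mM sucrose). Pellet at 4°C, wash and resuspend cold, then add an equal volume of cold 6% paraformaldehyde for 10 minutes on ice.

Your draft could make every clone look negative despite bright outlines. Warm fixation apparently cross-links VSG into a cover over ISG-70 that survives Triton. The evidence is qualitative, so pilot both temperatures before trusting a ranking.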